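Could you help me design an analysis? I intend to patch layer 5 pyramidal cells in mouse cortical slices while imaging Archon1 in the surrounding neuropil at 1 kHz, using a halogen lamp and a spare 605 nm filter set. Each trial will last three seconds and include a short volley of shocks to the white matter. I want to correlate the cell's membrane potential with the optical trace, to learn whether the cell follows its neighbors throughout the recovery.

Settle the optical baseline before computing any correlation. Archon1 recordings from cortical slices lose roughly 4–5% in three seconds in at least one setup of this type, while burst responses average around 2%. A falling optical trace will correlate with a slowly repolarizing cell even if the neuropil's voltage is constant. Good photostability in single cells under a laser does not establish that your lamp-lit slices will hold steady.

For each patched cell, take two extra three-second sweeps with the stimulator off, leaving the field and lamp untouched. Call them B1 and B2, and call the stimulated sweep S. Report B1's initial brightness, F0, along with its loss in counts and in percent. Your corrected neuropil signal is (S − B1)/F0.

Next, calculate (B2 − B1)/F0, with identical smoothing. This estimates what the correction leaves behind, though it cannot reveal slow indicator decay or optical changes that the shocks evoke in the tissue itself.

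Run your correlation over the time window where the corrected signal is much larger than that residual. For the later recovery, add a field electrode in the neuropil before claiming that cell and population move together.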